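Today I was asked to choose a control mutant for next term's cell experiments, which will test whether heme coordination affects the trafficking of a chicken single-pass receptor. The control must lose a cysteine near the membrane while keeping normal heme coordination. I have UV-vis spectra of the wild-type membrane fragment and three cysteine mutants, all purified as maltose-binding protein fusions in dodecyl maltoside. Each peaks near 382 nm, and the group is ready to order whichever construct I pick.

My choice depends on that wild-type spectrum representing an intact site. Detergent can remove one cysteine ligand and leave the heme behind, in which case a true ligand mutant would look normal. I could end up choosing a control with the very defect we want to study.

Before ordering, I will split wild-type membranes between fresh Triton X-100 and dodecyl maltoside. I will extract at 1% and 2%, respectively, purify at 0.1% and 0.2%, and scan each against its own buffer. If either gives peaks near 370 and 450 nm, suggesting two thiolates, I will purify all four proteins together in that detergent. My control should keep both peaks. A mutant that drops to one becomes a candidate for disrupting coordination, even if it is still brown. I will check heme coelution by gel filtration and thiolate ligation by electron paramagnetic resonance.

Little is known about how common this effect is, so the detergents may agree. The group will get both results, with a reminder that coordination in cells remains untested.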